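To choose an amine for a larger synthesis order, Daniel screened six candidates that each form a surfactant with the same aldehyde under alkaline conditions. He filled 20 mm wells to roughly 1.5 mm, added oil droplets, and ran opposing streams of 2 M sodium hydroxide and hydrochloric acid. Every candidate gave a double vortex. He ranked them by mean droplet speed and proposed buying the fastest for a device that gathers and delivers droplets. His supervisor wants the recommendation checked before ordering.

Hold the order, because this ranking may mostly reflect how full each well was. The reagent streams can generate a double vortex with no surfactant present. One plausible driver is buoyancy, whose speed is about Δρgh³/(48μL), where Δρ is the density contrast, h the depth, μ the viscosity and L the width. Here that approaches 2 mm/s before dilution, and a 10% overfill raises it by about a third.

Daniel should fix depth and pumping rate, then repeat the screen alongside an aldehyde-only well and an amine-only well for each candidate. All must receive acid and base. He should obtain flow speeds from two-minute velocimetry averages and independently record whether droplets gather, travel together and disperse at the acid.

A candidate earns credit for propulsion only where its speed reproducibly exceeds both controls. If the vortices look alike everywhere, he should choose on clustering and release that those controls lack, since the streams already provide the transport.

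Before designing the device around buoyancy, he should check that density-matched feeds and bath weaken the circulation. The blanks alone cannot exclude thermal, salt or emulsifier effects.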